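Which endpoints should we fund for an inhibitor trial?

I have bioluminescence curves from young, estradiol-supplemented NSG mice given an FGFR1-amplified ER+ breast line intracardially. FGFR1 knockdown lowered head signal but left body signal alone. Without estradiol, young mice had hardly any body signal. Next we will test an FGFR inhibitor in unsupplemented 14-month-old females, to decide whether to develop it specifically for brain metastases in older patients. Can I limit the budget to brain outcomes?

Best answer: Most people would carry the young-mouse curves forward, assume that withholding estradiol keeps the body clear, and pay only for brain readouts. That could point your program toward too narrow an indication. Aged hosts can sustain extracranial ER+ metastases without supplementation, even after ovariectomy. That growth may also rely on FGFR1, so a dependency that looks confined to the brain in young supplemented mice can be systemic in old ones.

Fund head and body burden as separate efficacy outcomes, backed by blinded brain lesion counts and ex vivo organ imaging. Repeat the knockdown comparison in aged hosts before calling the target brain-specific. Assume that most vehicle-treated animals will develop body disease, and define humane endpoints accordingly. Compare brains at matched times, since controls may need euthanasia earlier.

Start with an aged pilot, because these expectations rest largely on one line. Use it to measure incidence, survival and drug tolerability. Then divide the number of affected survivors you need by the product of survival and incidence among survivors, allowing for roughly a third to die of age-related causes.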